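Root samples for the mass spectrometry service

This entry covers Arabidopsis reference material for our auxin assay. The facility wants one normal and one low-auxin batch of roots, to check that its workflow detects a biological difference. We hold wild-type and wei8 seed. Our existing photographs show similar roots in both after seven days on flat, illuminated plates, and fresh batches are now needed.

Similar roots arise because flat, illuminated growth masks the weak wei8 defect, making such tissue a doubtful reference.

1. Sow both genotypes together and stand the plates vertically, because orientation strongly affects severity.
2. Give three dark days, then four in continuous light, because this sequence brings out the deficiency.
3. Check that only wei8 has wandering roots and degenerating meristems, because evidence for this response is limited. Otherwise, adjust orientation and lighting.
4. Harvest under those conditions and verify auxin levels independently, because appearance does not establish concentration.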